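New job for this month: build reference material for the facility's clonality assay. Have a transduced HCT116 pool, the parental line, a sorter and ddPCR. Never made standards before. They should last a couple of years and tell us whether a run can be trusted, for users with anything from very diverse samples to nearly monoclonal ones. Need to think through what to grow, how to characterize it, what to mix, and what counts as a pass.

I'd make large, single batches of DNA standards by mixing a few mapped clones into a diverse background.

1. Sort four plates of single cells and expand about twenty clones. Use ddPCR against a reference gene of verified copy number to choose six single-copy clones and one with several insertions.

2. Map each insertion, confirm it by Sanger sequencing, and design junction ddPCR assays. Check that each single-copy junction occurs once per cell and is absent from the parental line and other clones.

3. Bank mycoplasma-free cells, then extract enough DNA for two years with plenty spare. A hundred runs at 1 µg each need 100 µg per standard, and ten million cells yield roughly 50 µg. Harvest the pool early, before it drifts, and sequence it to confirm that no site exceeds about 1%.

4. Mix DNA rather than cells. Make a nearly monoclonal standard with one clone at 90%, two more at 75 and 50%, an even mix of all six, and a ladder at 30, 10, 3, 1, 0.3 and 0.1% in pool DNA. Keep pool alone as the diverse control, parental as the negative, and the multicopy clone to test equal recovery of sites.

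5. Assign values to the finished mixes by ddPCR, as junction copies over total vector copies, since sequencing reports shares of insertions. Store single-use aliquots in low-EDTA TE at -80°C, and recheck every six months.

6. Test the pipeline on each pure clone and the mixes, then lock its settings. If a clone drops out, keep it and check for a whole-read identity cutoff, which can erase a real site. Filter on mapping quality and an intact junction instead. Count unique molecular identifiers (UMIs) for dominant clones, which exhaust the available shear lengths and otherwise read low.

7. Set limits from about ten independent runs across operators. Provisionally, require clones at 10% or more to fall within 25% of their assigned values, those at 1 to 3% within twofold, and the pool's site count within 30% of baseline at fixed input and depth. The parental should have no sites above your established background.

Run the ladder, the 90% mix and parental every time, with parental beside the 90% mix to expose carryover. Treat 0.1% as informational initially, because 100 ng contains only about fifteen copies of that junction.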